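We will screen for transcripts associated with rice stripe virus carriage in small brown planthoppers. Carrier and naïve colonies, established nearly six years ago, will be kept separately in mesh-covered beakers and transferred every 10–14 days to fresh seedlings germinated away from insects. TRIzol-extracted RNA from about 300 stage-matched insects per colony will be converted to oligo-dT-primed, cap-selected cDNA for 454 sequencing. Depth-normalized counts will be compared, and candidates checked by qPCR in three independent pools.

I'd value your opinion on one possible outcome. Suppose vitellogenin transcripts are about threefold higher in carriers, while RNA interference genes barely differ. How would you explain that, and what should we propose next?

Rice stripe virus replicates in the planthopper and passes from mother to offspring through the egg, so a carrier colony can stay infected for years. A naïve colony can acquire it only from infected plants or stray carriers. Pooled read counts measure each transcript's average share of the colony's mRNA, and are most reliable for abundant messages such as vitellogenin.

Hidden infection in the controls could flatten an RNA interference response, but a substantial fraction of them would have to be carriers. Separate mesh-covered beakers and seedlings raised away from insects close both routes of entry, so that is unlikely. Shared infection would also make the colonies more alike, and so would not explain a threefold difference.

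If qPCR agrees, I would read the result as higher vitellogenin expression in the carrier colony, with no large transcriptional induction of the RNA interference machinery. Vitellogenin is the yolk precursor taken up by developing oocytes, so a reasonable hypothesis is that an egg-transmitted virus benefits from, or stimulates, that pathway. Flat RNA interference transcripts are unsurprising, because existing Dicer and Argonaute proteins can process viral RNA without their genes being induced, particularly in a persistent infection. These transcripts also yield few reads, so modest changes could be missed.

The next proposal should move from association to cause. Measure vitellogenin RNA and protein against viral load in individual females of the same adult age, since expression depends strongly on sex and reproductive maturity. Include insects from the naïve stock newly fed on infected or healthy plants, which separates the effect of infection from six years of colony divergence. Then knock down vitellogenin or its receptor and measure virus in the ovaries and the proportion of infected offspring, recording fecundity alongside. Small RNA sequencing for virus-derived 21–22 nucleotide RNAs would show whether the interference pathway is engaging the virus.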